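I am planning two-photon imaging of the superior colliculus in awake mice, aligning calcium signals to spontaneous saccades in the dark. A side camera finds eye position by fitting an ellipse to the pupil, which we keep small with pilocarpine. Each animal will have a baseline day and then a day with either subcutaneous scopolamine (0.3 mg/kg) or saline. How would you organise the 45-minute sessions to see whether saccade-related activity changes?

Add brimonidine 0.2%/timolol 0.5% to your pilocarpine on every imaging day, for every mouse. Once scopolamine has blocked the muscarinic sphincter, pilocarpine alone is unlikely to keep the pupil small enough to fit, and increasing it means pushing on the same blocked target. Brimonidine instead lessens noradrenaline release at the dilator. Including baseline and saline sessions prevents the drops from becoming a second difference between conditions.

Rehearse in darkness with scopolamine before collecting data. Provisionally, inject and place 1–2 μL of brimonidine/timolol on the filmed eye at minute zero. At minute five, give an equal volume of 1–2% pilocarpine. Absorb any spill after each. Image from about minute 20, aiming to be done before minute 90, and reduce the dose as far as reliable fitting allows.

Neither this timetable nor the added constriction has been formally validated, so measure pupil diameters, which you also need for correcting the calibration. Absorbed brimonidine can sedate, and timolol can lower heart rate. Monitor temperature and wakefulness, and compare saccades and calcium activity in saline mice with and without the extra drop.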